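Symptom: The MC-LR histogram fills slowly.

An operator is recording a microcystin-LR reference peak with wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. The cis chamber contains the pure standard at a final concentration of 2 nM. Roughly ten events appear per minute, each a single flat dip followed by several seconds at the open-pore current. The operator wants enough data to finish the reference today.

Add more standard. Low counts call for dilution when excess microcystin keeps aerolysin occupied, giving two-level blockades that often do not clear. That is a risk with micromolar MC-LR, or with MC-LY and MC-LW at just 50 nM, which is why those two are run at 25 nM or less and about 160 mV. Here the chamber holds only 2 nM MC-LR and the pore is open most of the time, so the rate is limited by supply.

1. Bring cis to 50 nM MC-LR and mix gently. For a 1 mL chamber already at 2 nM, add 4.8 µL of a 10 µM stock. Stop there, because the point at which overload begins between 50 nM and 2 µM is unknown.
2. Stay at 100 mV, which suits MC-LR. Change to 160 mV only if this reference must match a library containing MC-LF, MC-LY or MC-LW.
3. Watch the first few minutes. Dips should come more often, keep one level and return to baseline.
4. Accept dwell times up to 10 seconds, and accumulate more than 500 events using at least three pores. A rate below one per second is workable.
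5. Convert each event to percentage blockade with 100 × (I₀ − I)/I₀, taking I₀ as the open current and I as the blocked current. The population should lie within 40–60%.
6. Fit a Gaussian to the blockades and an exponential to the dwell times. Use the blockade peak as the identifier, since dwell times overlap among congeners.
7. Save the voltage, electrolyte and concentration with the reference. When assigning peaks in real samples, confirm them by spiking one standard at a time, because neighboring peaks can be only two percentage points apart and shift slightly in mixtures.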